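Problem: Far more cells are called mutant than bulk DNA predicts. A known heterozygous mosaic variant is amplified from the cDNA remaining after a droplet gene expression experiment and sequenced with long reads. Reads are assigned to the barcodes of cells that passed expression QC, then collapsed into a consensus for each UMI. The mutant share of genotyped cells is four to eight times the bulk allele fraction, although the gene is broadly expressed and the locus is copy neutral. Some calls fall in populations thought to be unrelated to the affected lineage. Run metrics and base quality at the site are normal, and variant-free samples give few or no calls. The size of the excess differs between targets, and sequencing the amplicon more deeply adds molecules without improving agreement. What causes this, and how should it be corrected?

The likeliest cause is spurious molecules that pass barcode matching and consensus calling. Their origin is uncertain, but PCR chimeras fit. Incompletely extended strands prime on other templates, joining one cell's barcode to another's allele. These are real mutant bases, so quality is normal and variant-free controls stay clean. Deeper sequencing uncovers more rare chimeras, while UMI errors make them look like additional molecules. If one mutant UMI makes a cell mutant, false calls accumulate, at a rate that varies with expression, cycle number and distance from barcode to variant.

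Heterozygous carriers should number twice the bulk allele fraction, so the real excess is two to fourfold, or more allowing for dropout.

Build a strict call set, keeping only barcode and UMI pairs assigned to that gene in the expression library, which is separate evidence that each molecule existed. Recheck each target against bulk DNA. Use strict calls to decide which cell types carry the variant, leaving sparse types unresolved. Matching loses real molecules, so keep the permissive calls, but only to compare expression within those types, checking that strict calls agree in direction.

Also merge similar UMIs, discard the low-support peak in each target's reads-per-UMI distribution, and require about 80% allele agreement.

If the excess persists, check ambient RNA and barcode misassignment. Match against all observed barcodes before selecting QC-passing cells, so empty-droplet reads are not forced onto cells, then require mutant counts above the empty-droplet background. Treat cells with only one or two reference molecules as unresolved.

When repeating, use more cDNA, fewer cycles, longer extensions and separately indexed replicates. Mixing mutant and variant-free cDNA before PCR measures chimeras directly. A surprising lineage that survives strict calling may be real, so check DNA before filtering it away, ideally in single cells, since impurity can mislead ddPCR on sorted populations.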